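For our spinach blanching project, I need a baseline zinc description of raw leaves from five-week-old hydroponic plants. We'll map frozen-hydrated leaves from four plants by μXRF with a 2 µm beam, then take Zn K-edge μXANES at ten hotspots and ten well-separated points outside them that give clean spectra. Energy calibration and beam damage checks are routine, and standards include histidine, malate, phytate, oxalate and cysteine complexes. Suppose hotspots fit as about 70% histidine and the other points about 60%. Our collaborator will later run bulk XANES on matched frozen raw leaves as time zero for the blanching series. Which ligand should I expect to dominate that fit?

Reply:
Your collaborator's spectrum will weight every zinc atom about equally, so the forecast depends on whether your twenty points represent where most of the zinc sits. Sample handling is unlikely to separate the two measurements, since both use matched frozen leaves, with no drying or thawing to let zinc change partners. Beam damage is already covered, and zinc at ordinary leaf concentrations is too dilute for serious self-absorption.

The choice of points matters much more. Hotspots are bright but small: if they covered 2% of the map at ten times the background, they would hold only about a sixth of its zinc. The other ten points look like a check on the remainder, but they must give clean spectra. With a 2 µm beam in a hydrated leaf containing perhaps five to ten milligrams of zinc per kilogram, that probably selects minor veins and other enriched spots. Agreement between 70% and 60% could therefore mean that you sampled similar tissue twice. The faint mesophyll, too weak to fit at any one point, could hold most of the total.

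What would bind zinc there? Mesophyll volume is mostly vacuole, where mildly acidic sap protonates histidine and weakens its binding, while organic acids are abundant. Spinach is particularly rich in oxalate, which binds zinc more strongly than malate does. Cell wall carboxyl groups would add further oxygen coordination. Some diffuse zinc will be in proteins and resemble your histidine or cysteine standards, so those components should not vanish.

I would expect oxygen-donor organic acids to dominate the bulk fit, with oxalate the likeliest single standard and histidine a minority. I am only moderately sure of the class, and less sure of oxalate, because XANES separates carboxylates poorly. Before calling the point fits a baseline, sum the background-corrected zinc counts in your maps and find what share comes from pixels dimmer than your weakest fitted point. That is the share your spectra leave undescribed.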